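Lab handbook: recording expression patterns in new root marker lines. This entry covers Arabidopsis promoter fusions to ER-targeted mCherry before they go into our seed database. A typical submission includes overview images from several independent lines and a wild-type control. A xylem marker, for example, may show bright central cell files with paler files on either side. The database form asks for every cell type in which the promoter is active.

1. Do not list cells on fluorescence alone. The construct can also yield free mCherry that crosses plasmodesmata, producing the same halo in every line.
2. Take thin, magnified sections through the pale cells' nuclei, exposing for them, because overviews hide localization.
3. List cells showing a network and a ring around a dark nucleus, since ER protein generally stays put. Allow for inheritance through division.
4. Mark cells showing only nuclear and cytoplasmic signal as probable recipients, since free protein fills both compartments. Weak expression there remains possible.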